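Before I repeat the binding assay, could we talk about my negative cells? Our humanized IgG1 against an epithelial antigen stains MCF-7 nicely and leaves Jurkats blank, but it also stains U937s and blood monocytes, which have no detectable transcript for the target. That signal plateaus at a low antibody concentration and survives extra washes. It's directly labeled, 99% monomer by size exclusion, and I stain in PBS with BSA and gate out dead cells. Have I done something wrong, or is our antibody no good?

Your antibody is probably fine. This looks like Fc receptor binding: U937s and monocytes express CD64, which binds monomeric human IgG1 tightly enough to saturate early and survive washing. Jurkats lack it, and BSA doesn't block it.

For the repeat, I would do the following:

1. Preincubate the cells for 15 minutes on ice with 10% heat-inactivated human serum or about 1 mg/mL human IgG, and leave it in during staining. Blockers directed only against CD16 and CD32 will miss CD64.

2. Titrate your antibody on U937s and MCF-7, with and without block. The U937 signal should collapse while MCF-7 staining holds.

3. Include an irrelevant human IgG1 with the same fluorophore, concentration and similar labeling. It should reproduce the unblocked U937 staining.

If the signal survives blocking, try human IgG together with a commercial Fc blocker such as TruStain FcX, since one reagent alone may block incompletely. Look at the dye next, because cyanine dyes and tandems such as PE-Cy7 can bind monocytes. Adding a commercial monocyte blocker or using a different fluorophore usually fixes that.

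The fallback is a Fab or Fc-silent version. Only if that still binds with a different dye and the blockers present would I pursue cross-reactivity with another antigen. For a convincing specificity control, target-knockout MCF-7 cells are better than an unrelated line.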